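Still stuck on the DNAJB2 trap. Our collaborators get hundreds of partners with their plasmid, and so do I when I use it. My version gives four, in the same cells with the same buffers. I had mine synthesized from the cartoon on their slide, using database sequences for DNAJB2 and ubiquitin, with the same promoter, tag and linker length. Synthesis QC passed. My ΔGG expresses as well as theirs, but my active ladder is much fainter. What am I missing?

Their plasmid probably encodes something the cartoon left out, and my first suspect is K48R in the ubiquitin. Your database sequence retains Lys48, which can seed chains that send the bait and its trapped partners to the proteasome. Some baits tolerate that, but DNAJB2 normally delivers clients for degradation, so it may be especially vulnerable. ΔGG forms no conjugates, so it could still express normally.

Synthesis QC only confirms that you got what you ordered. Send both plasmids for whole plasmid sequencing and align the translated reading frames, which should take a day or two. Look at ubiquitin residue 48 first, then its other lysines. While you wait, treat cells carrying each active construct with 10 µM MG132 for four hours. Preferential recovery of your ladder would support this explanation, though no recovery wouldn't exclude it. Check also that yours stops immediately after Gly76, because database entries are precursors, and extra residues block activation until removed.

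Next, compare DNAJB2 isoforms. The short form is cytosolic and nuclear, while the long form has a different tail that normally anchors it to the ER. Then look for deliberate mutations. DNAJB2's ubiquitin-interacting motifs could sequester the fused ubiquitin unless disabled, and a J domain mutation could prolong client binding. Compare linker composition too, since equal length doesn't guarantee equal flexibility.

If there is one difference, copy it into both your active and ΔGG constructs. If there are several, swap their ubiquitin into yours first, then their DNAJB2. Confirm that the ladder recovers before more mass spectrometry. Meanwhile, use their plasmid and its matched ΔGG for your experiments.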